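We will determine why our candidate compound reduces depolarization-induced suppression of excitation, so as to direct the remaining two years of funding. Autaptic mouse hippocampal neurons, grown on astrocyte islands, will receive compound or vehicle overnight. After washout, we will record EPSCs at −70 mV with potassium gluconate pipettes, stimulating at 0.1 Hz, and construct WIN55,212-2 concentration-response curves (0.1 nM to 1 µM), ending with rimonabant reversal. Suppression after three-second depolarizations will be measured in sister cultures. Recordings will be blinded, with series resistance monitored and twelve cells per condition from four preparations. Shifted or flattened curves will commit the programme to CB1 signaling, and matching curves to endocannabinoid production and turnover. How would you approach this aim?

Your decision rule depends on WIN55,212-2 being a faithful stand-in for the messenger behind the suppression, which in these autapses is 2-AG. The two ligands engage CB1 differently. An allosteric modulator, or a lasting change in receptor coupling or partner proteins, can weaken responses to 2-AG while largely sparing those to WIN, though laboratories have reported mixed results on this. You could therefore obtain matching curves from a compound acting at CB1 and spend two years on lipid production and turnover. Washout does not exclude this, since lipophilic compounds can remain in membranes and overnight treatment can leave persistent changes.

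Receptor reserve is a smaller concern. It could conceal receptor loss at a saturating dose, but your full curve should reveal a rightward shift. WIN can also affect calcium channels directly at high concentrations, but stopping at 1 µM and reversing with rimonabant largely covers that, as well as rundown. Measuring suppression in sister cultures sensibly avoids residual agonist and antagonist. None of these safeguards, however, tests how the receptor responds to its endogenous ligand.

Applying 2-AG directly would bypass synthesis while testing the relevant ligand. Its own ambiguity is that it is degraded, so a weaker response could reflect either faster hydrolysis or impaired receptor signaling. Blocking monoacylglycerol lipase would help separate those possibilities.

I would add a 2-AG concentration-response curve in treated and vehicle cultures before committing the funding and, only if it differs while WIN matches, repeat it under acute lipase inhibition with JZL184. Normal responses to both agonists would point toward production, including the calcium signal that triggers it. A 2-AG deficit removed by the inhibitor would favor turnover, whereas one that persists would favor CB1 signaling. I cannot say how likely your compound is to be ligand-selective, but I am confident that matching WIN curves alone leave a real risk of choosing the wrong programme.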